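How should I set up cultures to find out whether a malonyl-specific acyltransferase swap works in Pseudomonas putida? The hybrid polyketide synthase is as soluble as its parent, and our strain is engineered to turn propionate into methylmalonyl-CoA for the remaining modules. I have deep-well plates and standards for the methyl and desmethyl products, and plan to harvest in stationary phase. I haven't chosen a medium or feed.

Best answer: Most people would worry first about the hybrid aggregating, but its solubility argues against that.

Look instead at how its two competing substrates arrive: you control one and leave the other to metabolism. What cells appear able to do depends on what they've been given. Red light raises the nitric oxide signal of retinal pigment cells supplied with pyruvate, but leave out the fuel and you would call them insensitive.

For you, the possible gap is malonyl-CoA. If it is low while methylmalonyl-CoA is plentiful, a successful swap could read as a failure.

This happens in propionate-fed E. coli, where malonyl domains can give mainly methyl product, and malonate feeding with the importer MatC and ligase MatB can swing the ratio more than a hundredfold. Treat it as a possibility in Pseudomonas, whose malonate metabolism may differ. In rich defined medium at fixed propionate, grow strains with and without matBC across a neutralized malonate series that includes zero and 20 mM. Follow growth and both absolute titres, and judge the domain in cultures where LC-MS confirms that malonyl-CoA has risen.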